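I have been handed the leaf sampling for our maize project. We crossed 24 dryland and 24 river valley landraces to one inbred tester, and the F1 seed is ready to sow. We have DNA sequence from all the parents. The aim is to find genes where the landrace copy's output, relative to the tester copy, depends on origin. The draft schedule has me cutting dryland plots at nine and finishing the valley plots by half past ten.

That schedule has to change. Sharing a cell cancels only influences that scale both alleles equally, and two alleles can respond differently to a warming, brightening morning. Ninety minutes can shift ratios at more genes than origin does. I cannot know the size here beforehand, and this schedule would leave me unable to separate the two.

I will sow dryland and valley hybrids as adjacent pairs in randomised blocks, cut pair by pair, and write down order, time, team and position.

After phasing SNPs against the tester and removing mapping-biased reads, I will fit each gene with precision weights:

log2(landrace/tester) = origin + block + team + cubic in order within team.

Before fitting, I need to plot origin against order to confirm that we really interleaved. If the groups ended up consecutive, I must call the differences confounded and collect again.

My report will give the number of order-responsive genes beside the number differing by origin, with origin effects before and after adjustment. What survives supports cis-regulatory divergence in these leaves under these conditions.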